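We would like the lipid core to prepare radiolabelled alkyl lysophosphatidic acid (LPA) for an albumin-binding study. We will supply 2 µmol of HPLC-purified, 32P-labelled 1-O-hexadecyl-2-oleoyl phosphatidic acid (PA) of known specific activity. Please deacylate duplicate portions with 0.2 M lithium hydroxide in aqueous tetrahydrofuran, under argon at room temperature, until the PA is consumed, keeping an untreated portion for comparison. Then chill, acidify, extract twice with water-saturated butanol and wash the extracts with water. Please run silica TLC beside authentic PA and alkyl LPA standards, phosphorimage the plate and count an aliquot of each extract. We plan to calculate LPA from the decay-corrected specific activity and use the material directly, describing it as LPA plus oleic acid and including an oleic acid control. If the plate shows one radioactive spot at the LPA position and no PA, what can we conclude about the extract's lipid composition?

Each portion contains at most about 1 µmol of PA, so I expect no more than roughly 0.4 mg of alkyl LPA and 0.3 mg of oleic acid. The chemistry looks sound. The hexadecyl ether should survive lithium hydroxide, and even a millilitre of 0.2 M base is a two-hundredfold excess over the ester. Remaining PA would show on the plate, while substantial phosphate loss or poor extraction would show as missing counts.

With so little lipid, though, I have to consider what the solvent contributes. Tetrahydrofuran is commonly stabilized with about 250 ppm of butylated hydroxytoluene, or BHT, and the request names no grade. One millilitre would bring in about 0.2 mg, which is 1 µmol, as much as the LPA on a molar basis. I would expect BHT to follow the lipids into butanol, stay through the water washes and at least partly survive drying. It carries no phosphorus label, so the phosphorimage and counts would look exactly the same.

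That matters because BHT is hydrophobic and could bind albumin or alter how LPA partitions between aggregates and protein. I am unsure how much it would shift your binding curve, but an equimolar contaminant is too much to assume harmless, and a control made from pure oleic acid would lack it. The untreated PA portion would not expose it either.

Oxidation of the oleate worries me less, given its single double bond, the argon and room temperature, provided the solvent is free of peroxides. Lithium salts should mostly leave in the washes. Oleic acid will itself compete for albumin, but you have already planned for that.

A single spot would therefore make me confident that essentially all the recovered radioactive lipid is alkyl LPA, and that the counts give its amount. It would not establish that the extract contains only LPA and oleic acid. I would run the preparation in fresh, inhibitor-free tetrahydrofuran, testing it for peroxides just before use. With that change, it is reasonable to use the material as planned, describing it as alkyl LPA with an expected, unmeasured equivalent of oleic acid.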